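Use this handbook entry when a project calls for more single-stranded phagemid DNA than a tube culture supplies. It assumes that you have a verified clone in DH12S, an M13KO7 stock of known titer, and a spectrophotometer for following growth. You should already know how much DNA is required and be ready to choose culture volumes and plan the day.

People commonly infect a few cells and grow them up, but in this system descendants cannot be relied on to add yield.

1. Reach OD600 0.6 in the final volume before infecting. Output follows the initial infected cell count and is several-fold lower at 0.05–0.1.
2. Supply 3–5 pfu per cell. This reaches nearly every cell, making more pointless.
3. Leave infected cultures undiluted, since expansion can abolish production. Scale with additional flasks.
4. Confirm locally, because outcomes vary between laboratories. Compare particle DNA on a gel across densities and dilutions, keeping pfu per cell fixed.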